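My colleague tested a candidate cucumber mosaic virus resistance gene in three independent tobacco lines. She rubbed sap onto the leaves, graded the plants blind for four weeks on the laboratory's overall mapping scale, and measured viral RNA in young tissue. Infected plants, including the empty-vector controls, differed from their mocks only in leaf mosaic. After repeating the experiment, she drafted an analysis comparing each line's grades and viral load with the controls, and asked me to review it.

She should go ahead with the comparison against empty-vector plants, using the grades she already has. An overall scale needs splitting when disease has several symptoms and one that persists can mask improvement in another. Here mosaic was the only symptom, even in the controls. Her grade is therefore already a mosaic score, and there is nothing to separate.

Mann–Whitney tests suit these ordered grades. She should run them for each line at each scoring date, adjust for multiple comparisons, and see whether the two experiments agree. For viral RNA, the control load divided by each line's load gives the fold reduction.

Less mosaic together with less virus, repeated across independent lines, would establish resistance, and any residual mosaic would mean that protection is incomplete. Less mosaic at the same load would point toward tolerance. Since she inoculated with sap, she needs no extra experiment to exclude interference with bacterial delivery. I would approve the analysis as drafted.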